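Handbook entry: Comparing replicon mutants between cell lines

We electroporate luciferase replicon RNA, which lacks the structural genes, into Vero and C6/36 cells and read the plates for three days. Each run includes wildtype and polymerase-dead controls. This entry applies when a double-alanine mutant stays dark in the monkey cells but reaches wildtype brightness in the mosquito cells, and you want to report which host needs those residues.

Sequence RNA from the bright cells first. Rare revertants can take over within 48 to 72 hours, even without spread, making a shared requirement look host-specific.

1. Save input transcript and harvest RNA at 4, 12, 24, 48 and 72 hours, because takeover may be invisible early.
2. Digest template DNA, run RT-PCR across both codons, and sequence the input and every luminescent condition. Include a reaction without reverse transcriptase to expose surviving DNA.
3. At each altered base, divide wildtype peak height by summed peak heights, since automatic calls conceal mixtures. Fractions below roughly 10 to 20 percent can go unseen.
4. Confirm that replicon RNA clearly exceeds the polymerase-dead level, because leftover input masks revertants. Otherwise, sequence later harvests or the negative strand.
5. If the wildtype fraction rises, record reversion and do not report luciferase as mutant fitness. Repeat from a fresh, verified clone, since contamination looks identical.
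6. If the alanines persist, sequence the whole replicon for compensatory changes. Claim tolerance only with stable sequence and early kinetics matching wildtype.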